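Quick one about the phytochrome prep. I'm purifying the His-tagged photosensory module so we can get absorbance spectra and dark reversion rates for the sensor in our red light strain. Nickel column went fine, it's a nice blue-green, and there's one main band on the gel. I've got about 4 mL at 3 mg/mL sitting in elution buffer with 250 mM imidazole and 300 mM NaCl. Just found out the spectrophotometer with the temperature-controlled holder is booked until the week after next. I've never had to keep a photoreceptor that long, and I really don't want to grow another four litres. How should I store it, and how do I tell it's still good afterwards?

Remove the imidazole, flash-freeze aliquots and keep them at −80 °C in the dark. Phytochrome photosensory modules generally tolerate this well, and your 12 mg is plenty.

1. Today, desalt or dialyse into something like 20 mM Tris pH 8, 150 to 300 mM NaCl and 10% glycerol. Prolonged storage in imidazole can encourage aggregation.
2. Spin out any precipitate and take baseline spectra from 250 to 850 nm on any spectrophotometer, after far-red and then red illumination.
3. Working in dim green light, freeze 100 to 200 µL aliquots of far-red-treated protein in liquid nitrogen and wrap them in foil.
4. Thaw one tomorrow as a test, holding some back at 4 °C. If freezing damages it, or you have no −80 °C freezer, filter-sterilised protein will often last two weeks in the fridge.

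On the day, thaw quickly, spin and repeat the spectra. Good protein keeps its ratio of red peak (about 700 nm for a bacteriophytochrome) to 280 nm absorbance and switches reversibly to the same extent. A raised, sloping baseline suggests aggregation, and a gel will reveal clipping.

For the kinetics, use the same buffer throughout and take brief, widely spaced readings, since the measuring beam can drive photoconversion. Reversion can take hours to days, so do a rough room-temperature trial now to plan your booking.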